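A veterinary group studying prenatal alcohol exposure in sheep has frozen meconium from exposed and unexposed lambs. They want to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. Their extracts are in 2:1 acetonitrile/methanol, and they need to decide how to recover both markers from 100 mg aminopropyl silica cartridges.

Charge alone suggests ammonia in methanol, but each signal reflects everything eluting with the analyte, and that eluent also frees meconium impurities. Selectivity must therefore come from solvent and acid strength. Acetonitrile plausibly preserves the hydrophilic interactions holding EtG and impurities, so collect EtS with 5:95 ammonium hydroxide (25%)/acetonitrile. Afterwards, impurities need less acid than EtG does. Hence, wash with 1% formic acid in methanol, then methanol, and collect EtG with 3% formic acid in methanol. Use 1 mL each and evaporate the eluates separately. Lamb meconium needs its own optimization, so assay every fraction from spiked blanks.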